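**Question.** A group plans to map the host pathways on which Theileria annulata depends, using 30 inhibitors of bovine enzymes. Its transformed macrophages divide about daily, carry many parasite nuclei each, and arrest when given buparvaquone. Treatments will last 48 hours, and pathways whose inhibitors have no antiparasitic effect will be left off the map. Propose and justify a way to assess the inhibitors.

**Model answer.** The response to buparvaquone invites us to measure a secondary event, host arrest, in place of the primary one. Any such substitute adds a condition for scoring positive, and a control shows only that one agent meets it. In kidney tubule chips, for example, some compounds kill cells without raising the injury marker that a control toxicant raises, possibly because they hinder its release.

Here parasite depletion is the injury, and slowed macrophage growth is the marker. An inhibitor causing only the first would have its pathway wrongly omitted, so the map would understate the parasite's needs. An inhibitor that simply poisoned macrophages could be wrongly included.

In this system, load can fall about as much as with buparvaquone while the host proliferates normally for days. The remaining nuclei may be enough to drive growth, although this is unproven. No inhibitor can be declared inactive without measuring the parasite.

I would run all 30 beside vehicle and 50 ng/mL buparvaquone, then stain with DAPI and a parasite nuclear marker. In three experiments, I would count parasite nuclei in at least 50 cells per condition, since the percentage infected would miss shrunken parasites. Pathways would become candidates on reduced nuclei per cell, with an uninfected-cell toxicity test wherever host counts also dropped.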